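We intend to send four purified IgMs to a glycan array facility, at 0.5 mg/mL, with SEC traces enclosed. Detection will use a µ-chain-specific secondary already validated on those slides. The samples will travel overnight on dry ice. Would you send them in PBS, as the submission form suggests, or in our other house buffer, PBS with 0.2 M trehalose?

People usually worry about detecting IgM, but the validated secondary answers that.

The journey, though, freezes a reagent just before its preferences are measured. Freezing can make a protein bind more things, probably through aggregation or partial unfolding. If your IgMs respond that way, the facility will report shipping damage as extra specificities.

I would choose trehalose. IgG frozen with no protectant can show false but apparently selective glycan binding even when SEC looks fine, and 0.2 M trehalose or 1% BSA, added beforehand, reduces this considerably. For IgM, both harm and protection are suspicions to test. Send single-use aliquots, plus a chilled, never-frozen portion of each in the same buffer. Also send a control IgM against a known protein, both fresh and repeatedly frozen in PBS, to reveal which spots respond to damage. If protection works, the frozen samples should match their chilled partners on those spots. Should you suspect that trehalose competes with a glucose binder, use BSA for that clone.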